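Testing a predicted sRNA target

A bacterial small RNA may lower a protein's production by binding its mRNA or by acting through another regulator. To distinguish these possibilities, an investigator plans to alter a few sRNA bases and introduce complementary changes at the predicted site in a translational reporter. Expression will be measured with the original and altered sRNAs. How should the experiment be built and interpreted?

A short stretch of sRNA can match more than one place in an mRNA, and mutating that stretch disturbs every such match. Repairing only the best prediction can therefore fail despite direct pairing.

This occurs with one plasmid-overexpressed OxyS mutant and E. coli nusG translational reporters. Either single repair leaves some wild-type repression, whereas the two together switch specificity. The likely explanation is that both sites pair. In most other known multisite targets, either site reportedly suffices, so a single repair remains a sensible start.

When rescue fails, confirm that the mutant sRNA accumulates, and redesign it if it does not. Then search nearby, including upstream of the ribosome-binding site, for another match to the mutated segment. If there is one, assay four reporters (unaltered, each single repair and both repairs) with empty vector, wild-type sRNA and mutant sRNA. Calculate repression against each reporter's own empty-vector value.

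A switch means that an altered reporter responds only to the mutant, while the unaltered one responds only to wild-type. Without one, investigate sRNA levels, folding and indirect regulation, and try another compensatory pair. With one, accept direct pairing.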